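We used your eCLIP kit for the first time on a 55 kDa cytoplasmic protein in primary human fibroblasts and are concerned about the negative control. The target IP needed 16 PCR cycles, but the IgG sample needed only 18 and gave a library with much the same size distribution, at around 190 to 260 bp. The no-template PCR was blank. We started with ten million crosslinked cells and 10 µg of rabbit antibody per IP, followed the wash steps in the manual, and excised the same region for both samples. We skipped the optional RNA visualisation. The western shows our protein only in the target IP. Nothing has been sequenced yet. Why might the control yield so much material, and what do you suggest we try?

IgG often yields a library from background RNA, and similar sizes are expected from identical cuts. Your two-cycle gap suggests only about fourfold more target material, which is modest but doesn't mean failure. Nonspecific RNA on beads or antibody is likeliest, followed by weak target crosslinking. Adapter dimers would be smaller.

- First, sequence both libraries shallowly alongside the size-matched input. Target-specific peaks and higher complexity after deduplication would justify continuing.
- If they look alike, repeat with RNA visualisation, including no-UV and high-RNase controls.
- For a strong IgG smear, preclear the lysate, try 5 µg of antibody and extend the high-salt washes. Leave empty lanes between samples.
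- For a strong no-UV smear (above roughly a fifth of the crosslinked signal), split samples across two nitrocellulose products, since some retain non-crosslinked RNA. Lower no-UV signal on the new one implicates the membrane.
- For a weak target smear, verify the UV dose, titrate RNase and try twenty million cells, or another antibody.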